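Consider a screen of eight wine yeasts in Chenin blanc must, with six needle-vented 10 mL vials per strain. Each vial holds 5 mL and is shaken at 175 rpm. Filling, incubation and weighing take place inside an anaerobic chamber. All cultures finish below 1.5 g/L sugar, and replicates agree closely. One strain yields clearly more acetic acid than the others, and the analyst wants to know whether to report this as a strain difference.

In air, shaking such vials increases scatter, probably through oxygen uptake, so a static 5 mL fill is preferred. Acetic acid tends to drop in shaken 5 mL fills but soars, with acetaldehyde, in shaken 3 mL fills, even when mean CO2 curves track larger shaken vessels. Reports differ among laboratories, so check replicate agreement locally.

Here, the chamber leaves no oxygen for shaking to introduce, and the replicates already agree. Compare strains by ordinary analysis of variance, and report the difference, with its confidence interval, for these anaerobic conditions.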